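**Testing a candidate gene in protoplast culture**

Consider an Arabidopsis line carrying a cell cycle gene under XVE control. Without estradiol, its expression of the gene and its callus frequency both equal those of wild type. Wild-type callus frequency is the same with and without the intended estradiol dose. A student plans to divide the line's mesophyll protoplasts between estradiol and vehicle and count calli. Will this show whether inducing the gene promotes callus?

It will. Such a design misleads when the uninduced line already has the phenotype, as with XVE-YUC1 protoplasts, whose extra callus without estradiol hides a gain in the control. Here the uninduced line matches wild type in both expression and phenotype, and estradiol alone has no effect. The vehicle wells are therefore a sound negative control.

The student should split each preparation at equal cell density, match the solvent concentration, and score both treatments on the same day. After repeating with independent preparations, she should report induced minus vehicle frequency as the effect of induction.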